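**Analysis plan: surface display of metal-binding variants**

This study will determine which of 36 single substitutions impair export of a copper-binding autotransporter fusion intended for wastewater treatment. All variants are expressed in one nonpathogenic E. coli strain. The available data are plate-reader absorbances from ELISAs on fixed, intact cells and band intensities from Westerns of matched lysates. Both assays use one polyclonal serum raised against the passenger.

Whole-cell ELISA depends on epitopes accessible in folded protein, and one substitution may hide these without affecting export, function or Western detection. Low ELISA-to-Western ratios will therefore trigger further testing. Because this effect is poorly documented, every expressed, ELISA-negative variant will undergo proteinase K shaving with a periplasmic control and surface staining of a distant tag. Exposure by either test, preferably both, will count as export. A defect will require protease protection that disappears on permeabilization, no surface tag and no release. Discordant variants will remain unclassified.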